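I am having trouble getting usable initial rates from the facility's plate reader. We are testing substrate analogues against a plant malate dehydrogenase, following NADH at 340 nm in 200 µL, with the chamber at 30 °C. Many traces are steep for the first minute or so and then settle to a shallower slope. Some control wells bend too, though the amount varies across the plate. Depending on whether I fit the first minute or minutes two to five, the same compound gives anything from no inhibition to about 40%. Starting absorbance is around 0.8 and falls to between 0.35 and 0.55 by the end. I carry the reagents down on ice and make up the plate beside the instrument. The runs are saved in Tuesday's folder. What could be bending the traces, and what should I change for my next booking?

I would suspect the cold plate first. Ice-cold reagents can fog its underside, and as that clears in the chamber, the apparent absorbance falls on top of the real reaction. Edge wells warm faster, which would explain the variation across the plate. Warming alone should speed the enzyme up, so it would bend the traces the other way.

You are also running the reaction too far. In a standard 96-well plate, your absorbance drop represents roughly 70 to 130 µM NADH, and as much oxaloacetate, so depletion and product buildup could both flatten the traces. Incomplete mixing or bubbles come third, and usually give erratic replicates.

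Before booking, look at Tuesday's raw traces. Bends at a similar time, with a pattern from edge to centre, suggest temperature, especially if any wells without enzyme also drop. Bends at a similar absorbance, reached sooner in faster wells, suggest depletion. To confirm, spend the first ten minutes of your session reading a cold plate and a prewarmed one containing only buffer and NADH, at 340 and 600 nm. NADH doesn't absorb at 600 nm, so a fall there is an optical artefact.

For the assay, bring the buffer down at 30 °C and keep only the concentrated stocks on ice. Warm the plate with buffer, NADH, compounds and enzyme for ten minutes, then start with 10 µL of freshly made oxaloacetate, since it decarboxylates on standing. Start a column or two at a time, shake for five seconds and read without the lid every ten seconds. Use about a fifth as much enzyme, aiming for a fall of 0.05 to 0.08 over five minutes, and include controls in every column.

If the bend survives, try 0.1 mg/mL BSA to stabilise the diluted enzyme. Curvature remaining only with compound could be slow-binding inhibition. I wouldn't rank the analogues from Tuesday's data, but you can trust the new rates once both fitting windows agree and halving the enzyme halves the slope.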